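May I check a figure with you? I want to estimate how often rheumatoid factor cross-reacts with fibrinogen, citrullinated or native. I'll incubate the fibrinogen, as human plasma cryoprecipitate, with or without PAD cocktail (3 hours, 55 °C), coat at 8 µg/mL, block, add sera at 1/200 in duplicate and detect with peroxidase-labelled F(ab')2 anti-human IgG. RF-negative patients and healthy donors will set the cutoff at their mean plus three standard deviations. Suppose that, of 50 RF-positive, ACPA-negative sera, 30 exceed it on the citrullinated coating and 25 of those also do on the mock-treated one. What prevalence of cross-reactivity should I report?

Let's begin with what actually lands on the plastic. Cryoprecipitate is rich in fibrinogen, but it is a crude plasma fraction that also carries fibronectin, von Willebrand factor and IgG. As a rough estimate, IgG could be several percent of its protein, giving us a few hundred nanograms per millilitre in the coating solution. Immobilised IgG is the classic RF antigen, and that amount is ample for an ELISA signal.

Next we hold it at 55 °C for three hours. That partly unfolds and aggregates fibrinogen, which can trap IgG in clusters that suit multivalent RF. It also means that our mock-treated coating is no longer native fibrinogen.

Now we add serum and conjugate. The F(ab')2 format stops RF from grabbing the detection antibody, but does nothing about IgG on the plate. Does detecting only IgG protect us? Not much, because IgG RF is detected directly, and bound IgM RF can capture serum IgG with its spare arms. The conjugate also binds the coated IgG itself. Our cutoff absorbs that shared background, but it cannot absorb the extra RF-dependent signal, because the reference sera essentially lack RF.

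Then we look at the pattern. Of 30 positives, 25 also react without citrullination, just as we would expect from IgG present in both coatings. Contamination could plausibly explain all of them. The other five could reflect scatter around the cutoff, reactivity to the PAD cocktail or citrulline antibodies missed by the ACPA test.

So we have no cross-reactivity prevalence to report. The 60% and 50% describe binding to treated cryoprecipitate, most likely RF recognising contaminating IgG, and the 10% difference is not a valid estimate either. We should repeat with purified, IgG-depleted fibrinogen, confirm depletion with conjugate-only wells, and include unheated fibrinogen and PAD-only coatings. I expect most positives to disappear. For any that remain, inhibition by soluble Fc and binding by purified RF would support true cross-reactivity.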